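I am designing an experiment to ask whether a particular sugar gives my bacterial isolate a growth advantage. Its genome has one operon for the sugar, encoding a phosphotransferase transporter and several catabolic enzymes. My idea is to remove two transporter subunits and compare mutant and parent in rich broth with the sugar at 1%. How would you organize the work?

Begin by establishing whether the mutant still uses the sugar, since continued feeding would hide the advantage you are looking for. With 1% L-sorbose, E. coli PBIO729 retains both growth and its broth benefit after deletion of the transporter genes sorAM. Deleting the reductase gene sorE removes both. Your isolate might or might not follow suit.

Culture parent and mutant for roughly three days in minimal medium containing 1% sugar, with glucose and carbon-free controls. Then calculate, for each strain in broth, the area under the growth curve with sugar divided by that without. Values distinctly above one point to use, and values distinctly below one reveal inhibition.

If use continues, the best next candidate is the earliest enzyme unique to the pathway that seems to lack a backup. Delete it in frame, test again and complement. Watch for sensitivity, which the sorE mutant has. Less sugar could help, but if inhibition remains, attribute the disadvantage to sensitivity and lost food jointly.

Build your transporter mutant, and take it into the main comparison only if it shows no use.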